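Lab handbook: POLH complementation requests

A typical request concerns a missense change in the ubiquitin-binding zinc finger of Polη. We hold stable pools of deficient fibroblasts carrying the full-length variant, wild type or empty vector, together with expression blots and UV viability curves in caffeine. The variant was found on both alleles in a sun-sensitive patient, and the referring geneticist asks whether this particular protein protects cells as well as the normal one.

1. Compare the exact variant directly with wild type and vector, because that protein is the subject of the request. Extra constructs are needed when a point mutant stands in for loss of ubiquitin binding. Zinc finger mutants can accumulate poorly on chromatin and rescue worse than a nuclear-targeted truncation, inflating the apparent need for binding. Here the patient carries the substitution, so any harm it causes belongs in the answer, and no truncation is needed.

2. Review the expression blots, because unequal expression between pools can shift survival. Record consistently low variant levels, which may be a property of the protein.

3. Confirm that wild type clearly outperforms vector, since that difference sets the scale of the assay.

4. Determine the dose giving 37% survival in independent repeats, and calculate (wild type − variant)/(wild type − vector). This expresses the defect as a fraction of normal rescue.

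5. Report that fraction and its uncertainty as the effect of the variant. Mention ectopic expression and caffeine, so the geneticist can weigh the result alongside the clinical evidence.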